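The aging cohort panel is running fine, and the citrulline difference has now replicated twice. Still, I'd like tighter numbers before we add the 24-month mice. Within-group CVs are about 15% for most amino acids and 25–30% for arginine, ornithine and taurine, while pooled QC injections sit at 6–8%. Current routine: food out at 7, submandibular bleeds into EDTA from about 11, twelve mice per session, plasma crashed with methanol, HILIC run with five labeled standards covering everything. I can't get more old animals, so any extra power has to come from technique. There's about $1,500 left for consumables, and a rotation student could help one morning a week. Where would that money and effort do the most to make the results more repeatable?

Put most of the effort into the bleed and the minutes after it. With QCs at 6 to 8%, even a perfect assay would only bring a 15% CV down to about 13%, which is probably mostly biology. The three noisy analytes are where you can gain, and all are sensitive to handling. Arginase can convert arginine to ornithine even in EDTA blood on ice, so it matters whether your twelve tubes wait for one spin. Platelets and white cells release taurine.

Check your existing data first. If arginine falls and ornithine rises with time before spinning, while their sum stays steadier, that points to arginase. Taurine spikes after slow bleeds suggest platelets, and trends with bleed order across many amino acids suggest fasting time or stress.

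Schedule bleeds for the student's morning and have them process beside you while you collect. Use free-flowing drops without squeezing, mix gently, and spin each tube immediately, at 2,000 × g for 10 minutes at 4°C. Take the upper plasma, spin again at 10,000 × g for five minutes to clear platelets, and freeze single-use aliquots immediately. Add methanol promptly on thawing, since plasma also contains arginase. Stagger food removal by cage, alternate ages, and log times and hemolysis.

Spend about $700 on labeled arginine, ornithine, taurine and citrulline, whichever you lack. Borrowed standards can miss differences in ion suppression between mice, which repeated injections of one pool cannot reveal. Allow $300 for collection supplies and a large frozen plasma pool, extracted afresh in every batch. Keep the rest for repeat sampling. If your protocol and their condition allow it, averaging two small bleeds two weeks apart reduces daily variation, and is your best way to gain power for citrulline.

Try the changes on six young mice first, splitting each bleed between the new handling and the old with its longest wait. If the results match, the spread probably comes from the puncture or the animals, so try saphenous sampling or rely on repeat bleeds. Run younger controls alongside the 24-month mice, since better handling may shift absolute values.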